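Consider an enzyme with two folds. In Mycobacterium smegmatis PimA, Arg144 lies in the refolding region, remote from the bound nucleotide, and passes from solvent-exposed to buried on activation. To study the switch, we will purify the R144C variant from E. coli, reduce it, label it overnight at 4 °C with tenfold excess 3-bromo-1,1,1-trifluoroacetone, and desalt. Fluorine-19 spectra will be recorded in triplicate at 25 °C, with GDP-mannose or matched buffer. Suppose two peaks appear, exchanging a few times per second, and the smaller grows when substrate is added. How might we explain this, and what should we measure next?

Your probe is well placed to distinguish the folds, since exposed and buried fluorines should have different shifts. Exchange a few times per second is slow enough to give separate peaks and is reasonable for a rearrangement of secondary structure. If both peaks are present in the buffer sample, they cannot simply be free and donor-bound enzyme.

I would consider whether the mutation and label have damaged the overall fold or nucleotide site. To explain your result, that damage would have to produce a species that exchanges reversibly and is favoured by substrate. This is unlikely for a small label at a position that is exposed in one fold and remote from the nucleotide, and the response to GDP-mannose itself argues that binding survives.

A subtler concern is that you have replaced a charged side chain with a neutral one at a site that becomes buried. That could favour the buried state, or cost it a salt bridge. Only about 6 kJ/mol changes an equilibrium tenfold, so the populations and rates may well differ from those of wild type. However, this bias should be similar with and without a distant ligand, so it is unlikely to create or reverse the substrate's effect.

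The likeliest explanation is therefore that labelled PimA already interconverts between its two folds, and GDP-mannose binds the less populated one more tightly, drawing the equilibrium towards it. That is plausibly the active fold, although growth alone does not assign it. Next, I would add a soluble paramagnetic agent or vary the D2O content, since the buried, active-state peak should respond less. Then titrate GDP-mannose using fully relaxed integrals, and measure forward and reverse rates by saturation transfer or exchange spectroscopy to see which step the donor changes. Comparing activity and donor affinity with wild type will help you judge how far the numbers carry over.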